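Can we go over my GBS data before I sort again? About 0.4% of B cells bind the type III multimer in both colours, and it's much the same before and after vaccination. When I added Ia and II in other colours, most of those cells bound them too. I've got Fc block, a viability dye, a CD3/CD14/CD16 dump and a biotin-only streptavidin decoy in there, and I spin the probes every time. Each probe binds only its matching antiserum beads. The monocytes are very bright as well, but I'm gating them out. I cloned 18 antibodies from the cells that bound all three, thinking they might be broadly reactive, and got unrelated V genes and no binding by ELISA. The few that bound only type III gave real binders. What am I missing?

My best bet is that the triple binders are catching the probes through a sialic acid receptor, probably a Siglec, rather than their BCR, so I'd add a Siglec-9 block. Ia, II and III all carry terminal alpha2,3-linked sialic acid, and GBS capsule is known to engage Siglec-9, which monocytes and apparently some B cells express. That fits the bright monocytes, flat frequency and nonbinding clones. These B cells escape your dump, your decoy has no sugar, and two-colour staining passes anything that binds the polysaccharide, so none of those would catch it.

A shared linker or contaminant is less likely, and the antiserum beads wouldn't necessarily reveal it.

Before sorting, I'd split one sample four ways, plus an unblocked control:

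1. Add unlabelled anti-Siglec-9 (such as R&D MAB1139) at 10 µg/mL before the probes. Timing isn't established, but start with 15 to 20 minutes on ice and leave it in. Triple binders should fall while III-only cells persist. The block may be partial, so if many remain, try Siglec-5/14, 7 and 10. Monocytes and B cells may use different ones.
2. Stain with sialidase-treated probes alongside mock-treated ones, removing the enzyme first because it can unmask Siglecs on the cells. Loss of triple binders and monocyte staining points to sialic acid.
3. Preincubate for 20 to 30 minutes on ice with unlabelled Ia or II polysaccharide, starting at about a 100-fold excess, and leave it in. Triple binders should fade while III-only cells remain.
4. Add an unrelated, nonsialylated polysaccharide biotinylated the same way. If it stains the same cells, remake the probes with different chemistry or cleaner material.

For the sort, pre-block Siglec-9 and take cells positive for III in both colours and negative for Ia and II, as your cloning already supports. Ia and II can share one exclusion channel. Add the cold polysaccharide block if it helps, and check that the III-only frequency rises after vaccination. If blocking fails, exclusion alone should still work, at the cost of any III-specific cells that also bind through Siglecs and any rare, truly cross-reactive ones. Index sort so you can refine the gate against the ELISA results.

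Keep the sorting bait sialylated. Many protective type III antibodies need the sialic acid, and without it the polysaccharide is essentially pneumococcal type 14, so you'd select different cells.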